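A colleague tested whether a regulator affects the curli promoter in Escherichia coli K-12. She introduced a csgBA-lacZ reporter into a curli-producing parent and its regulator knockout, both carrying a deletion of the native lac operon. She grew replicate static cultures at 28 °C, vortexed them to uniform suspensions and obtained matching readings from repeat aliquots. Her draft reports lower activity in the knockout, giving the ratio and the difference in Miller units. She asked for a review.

The comparison is sound. A shared deletion would call for a second pair of strains if it disabled matrix production to prevent clumping, because a regulator can behave differently once that pathway is blocked. Her shared deletion simply removes native beta-galactosidase background. The curli biosynthesis genes remain in place, and the cultures disperse well enough for dependable density readings. She should keep the two-strain analysis, include the variation among independent cultures, and report that the regulator supports curli promoter activity under the growth conditions she used.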